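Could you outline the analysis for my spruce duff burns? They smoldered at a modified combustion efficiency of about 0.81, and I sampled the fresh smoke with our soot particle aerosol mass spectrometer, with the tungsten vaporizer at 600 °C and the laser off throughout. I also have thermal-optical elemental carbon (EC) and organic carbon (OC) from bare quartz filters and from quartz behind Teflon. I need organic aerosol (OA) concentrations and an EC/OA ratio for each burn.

Your data call for the standard organic analysis, with EC taken from the filters.

Smoldering smoke does need special handling when the 1064 nm laser is running. The laser probably chars organics into C₅⁺ and larger clusters, and black carbon should then be calculated from C₁⁺–C₄⁺ alone. Your laser was off, so that source of ions is absent. The tungsten vaporizer does not vaporize black carbon either, so you have no soot signal to restrict.

1. Apply your usual flow, mass and ammonium nitrate ionization efficiency calibrations. Use particle-filtered sampling periods to correct for gases, particularly combustion CO₂.

2. Fit the spectra at high resolution with your normal ion list. Treat small carbon-only fragments as organic, and read C₂H₄O₂⁺ at m/z 60 as the familiar marker of levoglucosan and related sugars.

3. Sum all organic signals in nitrate-equivalent mass and calculate OA = organic sum/(RIE × CE). The customary relative ionization efficiency, RIE, is 1.4 unless you have measured your own. Use a collection efficiency, CE, suited to your smoke, and state it.

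4. Average OA over each filter's sampling window, correcting for any difference in dilution between the lines.

5. Convert blank-corrected EC loadings to air concentrations using the deposit area and sampled volume, then divide by the matching OA. Duff smoke may contain very little EC, so report an upper limit wherever it falls below detection.

6. Subtract the OC on the quartz behind Teflon from the OC on bare quartz to account for adsorbed vapor. Compare your OA with 1.8 × corrected OC, replacing 1.8 with your measured OA/OC if you have it. If they disagree substantially, examine CE and dilution first.

Report the concentrations as laser-off OA, and carry the uncertainty in the thermal-optical split between OC and EC into each ratio.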